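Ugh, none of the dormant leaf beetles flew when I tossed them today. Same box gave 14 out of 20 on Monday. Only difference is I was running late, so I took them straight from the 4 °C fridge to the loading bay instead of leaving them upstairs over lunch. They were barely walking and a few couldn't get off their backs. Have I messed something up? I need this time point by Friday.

They were almost certainly just too cold, and you're very unlikely to have harmed them. Beetles straight from 4 °C are sluggish and struggle to right themselves, and flight needs much warmer muscles than walking does. Monday's group had lunchtime to warm up. Record today's test as a missed warm-up rather than a real 0% and repeat it, tomorrow if you can, so you have time in hand before Friday.

1. Put the box back in its usual storage for now. For the repeat, use beetles that weren't tossed today if you have enough. Otherwise, reuse these after a night's rest and note it.

2. Bring them upstairs to the same spot for as long as on Monday. If you didn't time it, use your best estimate, probably one to two hours, and keep that fixed from now on. Take out only those you need, in a shallow tub with a bit of damp paper, since a full box warms slowly. Don't use a heater or leave them out overnight, as prolonged warmth can start to change their dormancy state.

3. Before tossing, check that they walk briskly and right themselves within a few seconds. If they don't, give them another 30 minutes and note the extra time.

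4. Test at Monday's time of day, with the same number of tosses, and measure the loading bay temperature. Small beetles cool within minutes, so carry them down a few at a time in an insulated box. If the bay is noticeably colder than on Monday, wait for a warmer spell or use a bright indoor room and record the change.

For reassurance today, warm five spare beetles upstairs and try them. If they're still floundering after a couple of hours, check whether the fridge has dipped below freezing or the box has dried out, offer water, and try another box if you have one. If they walk normally but won't fly under Monday's conditions, count that as a real result.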